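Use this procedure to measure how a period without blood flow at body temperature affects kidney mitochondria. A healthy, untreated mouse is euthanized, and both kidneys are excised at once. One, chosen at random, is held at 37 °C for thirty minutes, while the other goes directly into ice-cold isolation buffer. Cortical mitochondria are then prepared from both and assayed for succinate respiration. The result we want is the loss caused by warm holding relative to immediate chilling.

1. Confirm when the injury began. When one kidney is injured in a living mouse, as in prolonged ureteral obstruction, added workload and blood-borne signals can impair its partner, making sham animals necessary. These kidneys left the body before treatment, so neither route exists.
2. Use the chilled kidney as the control, since warming its partner cannot affect it. Assay both together at equal protein concentration.
3. Subtract chilled from warmed respiration within each mouse, and report the average with a confidence interval. Pairing removes variation between animals, and no additional group is needed.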